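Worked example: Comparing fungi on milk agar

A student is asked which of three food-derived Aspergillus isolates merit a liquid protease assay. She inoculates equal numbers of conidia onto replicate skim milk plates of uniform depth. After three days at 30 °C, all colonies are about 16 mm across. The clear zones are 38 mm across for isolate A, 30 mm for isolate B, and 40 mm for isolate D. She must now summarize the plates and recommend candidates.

Immediate scoring misleads when a spreading fungus covers the agar it has cleared. Such plates benefit from a week at 4 °C, which arrests growth while digestion continues. Here, however, every zone already extends well beyond its colony, so the student should score the plates today.

Halo width is half the difference between the clearing and colony diameters, giving 11 mm for A, 7 mm for B, and 12 mm for D. She reports these with both diameters and takes A and D forward, leaving their small difference for the liquid assay to resolve.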